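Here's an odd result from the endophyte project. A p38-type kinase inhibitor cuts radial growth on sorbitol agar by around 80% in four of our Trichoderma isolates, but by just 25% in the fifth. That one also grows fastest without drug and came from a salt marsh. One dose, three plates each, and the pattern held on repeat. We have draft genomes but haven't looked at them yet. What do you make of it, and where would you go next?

My best bet is that the salt marsh isolate is more osmotolerant, so your sorbitol stresses it less, though it may still need Hog1, the fungal p38 homologue, more than 25% suggests. Next likeliest is that less drug reaches the kinase because of poor uptake, efflux or breakdown, all plausible in Trichoderma. The four sensitive isolates show that the drug is active, but not that it fully inhibits Hog1 inside the fifth. A drug-resistant Hog1 comes third, since the kinase is highly conserved. The gap is convincing, but one dose cannot separate these explanations, and they can coexist.

1. Start by growing all five with and without sorbitol, with and without drug, keeping DMSO matched. Inhibition that depends on sorbitol fits Hog1, whereas similar inhibition on plain agar suggests another target or general toxicity. Use daily measurements to calculate growth rates, because a fast colony reaching the plate edge in the controls will make inhibition look smaller.

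2. Cross about five drug concentrations in threefold steps with 0, 0.5, 1 and 1.5 M sorbitol, using the outlier and one sensitive isolate. If the outlier becomes sensitive once it is equally stressed, osmotolerance explains it. If it just needs more drug at every stress level, suspect exposure or binding. A plateau at weak inhibition could mean it bypasses Hog1, provided the drug stays dissolved, but inhibition may still be incomplete, even if a second inhibitor agrees.

3. While those grow, find hog1 (often called tmk3) in the genomes with tblastn and align the proteins. Look at the ATP pocket, especially the gatekeeper corresponding to Thr106 in human p38 alpha, where a bulkier residue confers resistance to SB203580-type compounds. Check for extra copies, and confirm any variant by Sanger sequencing. Extract tef1 and rpb2 too, since the outlier may simply be a different species.

4. If Hog1 is identical and the dose curve is shifted, try a few unrelated antifungals. Broad tolerance would point towards efflux.

Before concluding that the outlier needs Hog1 less, delete hog1 in it and one sensitive isolate, with two independent mutants each. If the untreated mutant grows worse on sorbitol than its drug-treated parent, allowing for any defect on plain agar, the drug was probably understating dependence. Compare biomass in shaken sorbitol broth too, since a mutant's advantage on agar may not hold in liquid. I'd hold off on claiming salt marsh adaptation until you have more isolates from that habitat.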